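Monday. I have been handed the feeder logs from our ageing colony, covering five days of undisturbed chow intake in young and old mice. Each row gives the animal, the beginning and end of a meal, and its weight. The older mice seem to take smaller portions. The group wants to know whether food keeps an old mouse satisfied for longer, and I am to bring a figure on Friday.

A quick plot of interval divided by meal size could make the old mice look more satisfied merely because their portions are smaller. Baseline waiting would be spread over fewer grams, and food remaining from earlier meals would go uncounted.

I need fullness instead. Beginning at zero after a long pause, I will let the previous value x decay to max(0, √x − k × gap/2)² over each gap and then add the next meal. Lacking emptying data, I will select k by prediction of held-out intervals in young mice and apply it to both ages.

Then I can regress each complete interval on the fullness at its start, with an age interaction and a random intercept per mouse, treating light and dark separately. Friday's figure will show both lines across their shared range of fullness.

Support for this approach in mice is only exploratory, so I should compare its prediction errors with the ratio's and rerun it with k halved and increased by half. Slower emptying with age would remain an alternative explanation for a steeper slope.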